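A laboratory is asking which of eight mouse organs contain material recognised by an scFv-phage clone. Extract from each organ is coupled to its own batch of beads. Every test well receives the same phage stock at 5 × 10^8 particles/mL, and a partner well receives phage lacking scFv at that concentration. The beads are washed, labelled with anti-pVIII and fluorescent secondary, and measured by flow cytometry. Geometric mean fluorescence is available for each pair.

Anti-pVIII labels phage however they became attached. For extract e and titre T, fluorescence is therefore approximately

F = A(e) + S(e,T) + N(e,T),

where A is the signal without phage, S comes from scFv binding, and N comes from nonspecific sticking. Control phage at titre T₀ give

C = A(e) + N(e,T₀).

Subtracting yields

F − C = S(e,T) + [N(e,T) − N(e,T₀)].

Among untitred supernatants, T can greatly exceed T₀, so the bracketed term can mimic binding even when S is zero. That is when it can help to add anti-pVIII before washing, since free phage probably absorb excess antibody and make background less dependent on titre.

In this experiment, T equals T₀ in every pair. Assuming the two phage are similarly sticky, the bracket vanishes, leaving

F/C = 1 + S/C.

The ordinary washed measurements can thus be used as they stand. Divide each organ's value by its own control, and follow up ratios clearly above one by staining sections of those organs.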